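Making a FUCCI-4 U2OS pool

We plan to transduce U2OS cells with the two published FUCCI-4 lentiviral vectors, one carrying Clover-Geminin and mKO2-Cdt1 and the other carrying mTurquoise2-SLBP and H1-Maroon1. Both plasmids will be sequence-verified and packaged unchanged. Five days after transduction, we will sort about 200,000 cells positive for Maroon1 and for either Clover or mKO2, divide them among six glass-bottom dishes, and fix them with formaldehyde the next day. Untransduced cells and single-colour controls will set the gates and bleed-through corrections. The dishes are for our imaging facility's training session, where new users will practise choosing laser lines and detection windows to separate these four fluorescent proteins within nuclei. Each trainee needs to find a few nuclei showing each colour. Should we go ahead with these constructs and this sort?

Your sort never selects directly for mTurquoise2, so that is the colour to think about first. It travels on the same vector as H1-Maroon1, which means most Maroon1-positive cells should carry it. Lentiviruses can lose sequence between closely related fluorescent protein genes during reverse transcription, but your two close relatives, Clover and mTurquoise2, are on different vectors. An occasional defective insert would hardly matter when each trainee needs only a few good nuclei.

Timing also works in your favour. Five days should be ample for integration and expression. Waiting longer would do little to brighten the three cycling reporters, because they are destroyed every cycle and cannot keep accumulating. The day after sorting gives U2OS cells time to attach and flatten, and accepting either Clover or mKO2 collects cells from nearly the whole cycle. I would therefore expect mKO2 in G1 nuclei, Clover in S and G2, mTurquoise2 through G1 and S, and Maroon1 throughout. Sorting stress may shift the proportions, but it is very unlikely to remove a whole class.

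You will be plating about 33,000 cells per dish. Even if only half attach and only a tenth of those show a given colour well, that leaves over 1,500 examples. Variation in brightness across an uncloned pool could complicate quantitative cell cycle tracking, but it is no obstacle to practising with laser lines and detection windows.

Formaldehyde may dim the proteins somewhat, though they generally remain fluorescent after ordinary fixation, and you will have selected cells with detectable expression. Overlap between mTurquoise2 and Clover, or between mKO2 and Maroon1, could make a nucleus look positive for the wrong colour. Your single-colour controls already address that, and learning to recognise it is the point of the session.

I am confident this will give your trainees what they need. Go ahead with these constructs and this sort.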